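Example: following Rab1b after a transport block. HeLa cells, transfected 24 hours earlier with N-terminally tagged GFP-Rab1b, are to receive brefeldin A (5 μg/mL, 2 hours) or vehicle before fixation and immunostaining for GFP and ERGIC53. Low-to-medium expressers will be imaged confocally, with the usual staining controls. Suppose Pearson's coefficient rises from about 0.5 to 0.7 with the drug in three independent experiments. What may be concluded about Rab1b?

Brefeldin A makes the distribution of GFP-Rab1b more like that of ERGIC53, consistent with Rab1b residing on intermediate compartment membranes when transport is blocked.

In untreated cells, much of the Rab1b lies at the Golgi, so it matches ERGIC53 only partly. Brefeldin A inhibits Arf1 activation and disassembles the Golgi. Golgi enzymes return to the ER, whereas ERGIC53 collects in scattered puncta. Losing the Golgi pool of Rab1b while retaining it on these puncta would raise the coefficient.

Could the tag or overexpression have produced the rise? An N-terminal tag leaves the C-terminal cysteines free for the prenylation that anchors Rab1b to membranes, and choosing modest expressers limits overload. Both groups also carry the same construct, so this is an unlikely explanation for a drug-dependent change seen in three experiments.

The rise from 0.5 to 0.7 describes a closer spatial correlation, to which movement of both proteins can contribute. Rab1b colocalises more strongly with the ERGIC marker after treatment.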